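Can something remain in place and yet stop working? In one variant of alpha-1-antitrypsin, a fucose sugar favours binding to the enzyme elastase. Clip the tips off the sugar chain and the advantage vanishes, although the fucose remains, probably because it acts by positioning those tips.

Likewise, a short DNA repeat may hardly respond to a mutant of the gene activator EWS/FLI, while the complete promoter containing it responds fully, possibly with help from adjacent factors. In each case, an effect depends on material that seemed dispensable.

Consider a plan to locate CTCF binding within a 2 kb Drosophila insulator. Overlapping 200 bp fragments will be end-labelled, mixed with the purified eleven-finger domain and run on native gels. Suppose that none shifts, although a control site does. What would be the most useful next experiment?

A domain is answering for a whole protein, and parts removed from their setting often bind less well. The fingers resemble the retained fucose or the bare repeat: present, but possibly unsupported. We might wrongly decide that CTCF cannot bind this insulator directly.

Although the reporter example suggests lengthening the DNA, the established weakness here is in the protein. Fly CTCF's fingers miss some genuine sites, perhaps from lost contacts or imperfect folding, so this map is inconclusive. Express the entire coding sequence as a GST fusion in E. coli, which yields active protein. Titrate it against every fragment, starting at 0.2 µg. If GST alone and an unrelated probe give no shift, count a fragment as bound even when only full-length protein shifts it.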